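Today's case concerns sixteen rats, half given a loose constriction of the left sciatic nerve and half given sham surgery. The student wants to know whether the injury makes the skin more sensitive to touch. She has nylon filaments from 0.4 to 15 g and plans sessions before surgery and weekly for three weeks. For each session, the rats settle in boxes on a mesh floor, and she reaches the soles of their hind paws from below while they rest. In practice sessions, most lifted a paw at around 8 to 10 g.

Before we approve her equipment, recall when a 15 g ceiling causes trouble. A rat investigates anything approaching its chin, so for that site we keep it rearing and eating from our fingers. Thresholds during feeding can average 16–32 g, and the filaments must reach 40 g. In that setting the uninjured side's threshold can also climb after surgery, imitating hypersensitivity on the injured side.

Now look at her animals. They are resting, she is touching their paws from below, and they respond within her range. There is no feeding to raise the readings, so the ordinary paw procedure is right. It runs as follows.

First, let each rat settle until exploration and grooming stop. Have the group identities concealed from the tester, and collect baselines on several days.

Second, lay out the 0.4, 0.6, 1, 2, 4, 6, 8 and 15 g filaments, and begin at 2 g. Press perpendicular to the middle of the sole until the filament bends, and hold it for a few seconds.

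Third, count a sharp withdrawal or flinch as positive. If the rat simply walks off, repeat the trial once it is still.

Fourth, move one filament down after a positive and one up after a negative. Collect six responses, counting from the two that first straddle the threshold. If even the strongest filament produces nothing, record 15 g and mark that reading.

Fifth, calculate the threshold in grams as 10^(X + kδ). Here X is log10 of the last force, k comes from Dixon's table for the response pattern, and δ is the mean log step, about 0.22 for her set.

Finally, test both paws and compare the changes from baseline between injured and sham rats. A greater fall in the injured paw indicates mechanical hypersensitivity. She can begin with the kit she already owns.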